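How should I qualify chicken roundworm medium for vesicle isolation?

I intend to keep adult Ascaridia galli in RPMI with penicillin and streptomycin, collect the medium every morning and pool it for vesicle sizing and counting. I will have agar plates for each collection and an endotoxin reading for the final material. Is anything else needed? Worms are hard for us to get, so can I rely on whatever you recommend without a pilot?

Best answer: Add a mycoplasma test on every collection. You can adopt that without a pilot, whatever the worm, provided the assay controls work. Mycoplasma rarely cloud medium or grow on ordinary agar, and endotoxin assays cannot detect them. They also end up in the vesicle fractions, although how much they affect counts isn't known.

1. Sample each morning's spent medium before combining anything.
2. Run a dedicated assay, such as an enzymatic luminescence kit, with positive and negative controls. Plate the medium too.
3. Pool only collections that pass both. While they stay negative, keep your present medium and continue testing.
4. Withhold any mycoplasma-positive collection and confirm it by PCR.

The part that does need trying out is the remedy. Adult Ascaris suum cultures need ciprofloxacin to stay free of mycoplasma, though this has been reported only in passing, and it isn't established that the regimen transfers to Ascaridia. Ciprofloxacin blocks DNA replication in mycoplasma, which lack the wall that penicillin attacks and often tolerate streptomycin. After a confirmed positive, try all of the following on fresh worms, since the contribution of washing alone is unknown.

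5. Prepare 0.9% saline with 10 µg/mL ciprofloxacin, 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B.
6. Give four 15-minute washes and then three one-hour washes at 37 °C, each in fresh solution.
7. Culture in RPMI-1640 at 37 °C and 5% CO2 with all four drugs at half strength, replacing the medium daily.
8. Retest every collection and finish after three days. That limit comes from Ascaris, which starts deteriorating on day four, so watch your own worms' condition.

Whether the drugs alter worms or vesicles is also unsettled. A difference in motility or vesicle activity with and without ciprofloxacin points to the drug itself only if both cultures pass the contamination tests.

Start with your current medium, test from the first morning, and change the regimen only if you get a confirmed positive.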